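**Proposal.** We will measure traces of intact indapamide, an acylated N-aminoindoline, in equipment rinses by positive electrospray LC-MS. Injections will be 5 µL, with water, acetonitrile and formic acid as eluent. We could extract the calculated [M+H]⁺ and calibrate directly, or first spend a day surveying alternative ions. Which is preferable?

**Review.** An indoline entering an electrospray made me ask whether detection might transform the analyte. That happens elsewhere: labelling can turn paired proteins into single subunits, probably by breaking a weak sulfur bridge.

Such conversion requires a group that reacts easily. The free amine, impurity C, has one, and appears mainly as [M+H−2H]⁺ at 147.0917, plausibly through oxidation, with little at 149.1073. It then takes retention time to distinguish it from its aminoindole degradant.

Your target, however, is the parent drug, whose amino group is acylated and which is measured normally as the protonated molecule. Take the first option: extract [M+H]⁺ and calibrate against indapamide standards as usual.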